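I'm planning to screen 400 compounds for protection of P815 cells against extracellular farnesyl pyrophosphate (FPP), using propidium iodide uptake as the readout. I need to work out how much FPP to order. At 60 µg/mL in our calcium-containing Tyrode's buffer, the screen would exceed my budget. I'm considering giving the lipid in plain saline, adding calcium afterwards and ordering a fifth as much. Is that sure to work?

You would be changing the buffer and the addition order together, and either could account for a saving. So no, a fivefold cut isn't assured, although it is worth trying. Staying in Tyrode's can cost roughly three to six times more FPP in these cells. That estimate rests on separate titrations, and delaying calcium has no proven benefit of its own.

Run one pilot plate. Wash the cells twice in calcium-free PBS and seed 100,000 per well in 80 µL calcium-free saline with propidium iodide and at most 5 mM KCl. Add 20 µL FPP in saline for final doses of 0, 6, 9, 12, 18, 30 and 60 µg/mL. Ten minutes later, add CaCl₂ to 2 mM, since killing requires it. Alongside, titrate in calcium-first saline and in Tyrode's. Match final calcium, include FPP-only and calcium-only wells, and read for an hour from when both reagents are present.

Keep the delay if it wins. Choose calcium-first saline if both salines win equally, and otherwise stay with Tyrode's. Base your order on that plate.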